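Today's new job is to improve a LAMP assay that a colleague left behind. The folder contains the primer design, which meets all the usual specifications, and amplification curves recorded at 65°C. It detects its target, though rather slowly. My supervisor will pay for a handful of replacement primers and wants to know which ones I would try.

If I stay near the standard 20-22 nt for F1c and B1c, I may miss the best version. Shorter stems are often quicker or cleaner, and probably hold because they fold within one strand. I'll cut both from their 5′ ends to about 17, 15-16, 14 and 12 nt, leaving everything else alone. The optimum varies, so every pair gets replicate positives and blanks for 90 minutes. Among those whose worst blank is cleanest, I'll take the fastest. Effects on sensitivity are unsettled, so I'll finish with a dilution series.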